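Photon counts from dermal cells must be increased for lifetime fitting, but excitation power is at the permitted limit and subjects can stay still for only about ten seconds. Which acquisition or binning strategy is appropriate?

Use spatial binning, ideally pooling each cell's cytoplasm into one decay. This adds photons without extra power or time, at the cost of subcellular detail. For example, 200 pixels with 30 photons each give 6,000 photons. Aim for a few hundred for a single exponential, several thousand for a two-component mean lifetime, and 10,000 or more for the individual components.

I would start with this approach:

- Zoom to a field of about 50 to 75 µm, provided your exposure limit covers that scan size, so the beam spends more time on the cell.
- Scan at 128 × 128 or 256 × 256 pixels for six to eight seconds. If possible, save frames of about one second, so you can register them and discard any with depth movement.
- Use 256 time channels across the usual 12.5 ns window. Coarser time binning adds no photons and can obscure the short component.
- Outline the cell on the intensity image, avoiding elastin and collagen, then sum the unbinned pixels and fit using the measured instrument response. Choose maximum likelihood fitting, which is less biased than least squares at low counts.

Check in a pilot scan that your dimmest cells reach the photon target. If you are imaging mast cells at 760 nm, expect these to be the long-lifetime ones, which may need nearly three times the binned area or total exposure of the short-lifetime ones.

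Other options suit different needs:

- For lifetime maps, use 3 × 3 or 5 × 5 binning for roughly 9 or 25 times the counts, keeping the bin well below the cell diameter. In some software, a setting of 2 means 5 × 5.
- For very dim cells, take two or three scans with rests between them, within the cumulative exposure limit, then register and sum them.
- If counts remain low, fix both lifetimes to values from comparable cells and fit only their amplitudes, or use phasor analysis if you only need to separate populations.

Before scanning, darken the room, support the limb, and check the immersion medium for bubbles, since binning cannot undo background light or blur.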